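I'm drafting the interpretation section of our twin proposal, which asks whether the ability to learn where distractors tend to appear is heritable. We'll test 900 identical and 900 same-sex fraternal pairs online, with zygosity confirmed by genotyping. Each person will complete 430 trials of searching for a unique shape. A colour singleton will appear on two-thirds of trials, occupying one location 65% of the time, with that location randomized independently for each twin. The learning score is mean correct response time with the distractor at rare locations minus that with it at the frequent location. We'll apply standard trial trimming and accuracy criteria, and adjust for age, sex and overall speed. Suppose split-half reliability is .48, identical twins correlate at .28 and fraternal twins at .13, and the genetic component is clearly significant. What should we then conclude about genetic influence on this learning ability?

Those correlations would put the heritability of the score at roughly .28 to .30, with little sign of shared environment. Since only about half its variance is reliable, it is tempting to divide by .48 and say that learning ability is about 60% heritable. That step requires the reliable part of the score to be learning, which the design has not yet shown.

Some alternatives are well covered. Genotyping settles zygosity, and your adjustments make age, sex and general speed unlikely explanations. Independent randomization also prevents twins from systematically sharing a favourable location. Personal spatial biases could still add reliable variance, but should tend to lower twin resemblance.

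The harder problem is that the benefit of suppressing a distractor depends on how distracting it was. Imagine two people who both learn to cut interference by 40% at the frequent location. If one ordinarily loses 100 milliseconds to the singleton and the other loses 50, their scores will be 40 and 20 despite identical proportional learning. They could also have the same overall speed. Heritable susceptibility to capture could thus produce your pattern with no genetic variation in learning at all.

Distractors also repeat their previous position much more often at the frequent location, so a brief benefit from repetition enters the score too. Neither a large sample nor a significant genetic component separates these contributions, and correcting for reliability scales them all up together.

I would therefore write: “This result would show modest genetic influence, around 30% of observed variance, on the reduction in interference at the frequent location. Attributing it to learning would require genetic variance beyond that shared with distractor capture.” I would be confident in that claim, and quite unsure about the heritability of learning itself.

To support the stronger reading, plan to exclude immediate location repeats and to model capture jointly with the score. Your roughly 143 distractor-absent trials supply the baseline for capture, with the rare-location trials split between the two measures so that shared noise does not link them.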